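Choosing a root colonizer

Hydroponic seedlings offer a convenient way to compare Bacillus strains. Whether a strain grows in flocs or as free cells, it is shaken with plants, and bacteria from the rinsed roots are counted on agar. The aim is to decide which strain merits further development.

Rinsing can tear away most of a floc former's biofilm, so low counts may conceal an excellent colonizer. Extra rinses worsen the error. Dip every root gently twice, and image examples before and after. Alongside direct counts, move colonized seedlings into fresh medium, each with a sterile neighbor and no other inoculum. Shake gently for 48 hours, then dip the neighbor's root, disperse its bacteria and count them per millimeter. If strain rankings differ and images show extensive stripping, give this measure of spread more weight.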